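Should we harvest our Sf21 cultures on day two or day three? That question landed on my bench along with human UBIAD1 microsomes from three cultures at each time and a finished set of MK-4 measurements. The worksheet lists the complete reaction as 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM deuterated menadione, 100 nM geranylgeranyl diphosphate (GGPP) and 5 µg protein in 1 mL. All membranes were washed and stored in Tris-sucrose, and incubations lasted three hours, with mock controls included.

With GGPP as donor, I would worry if someone had included the millimolar MgCl₂ customary for this enzyme family. That supplement depresses microsomal MK-4 formation even though it helps the farnesyl and geranyl reactions. Here, neither the reaction nor the storage buffer contains added magnesium, so there is no such loss to correct.

I can analyze the measurements in the ordinary way. I will convert the internal-standard ratios to amounts of MK-4, subtract the matching mock value, and divide by three hours and 0.005 mg protein. Then I will compare the mean specific activities for the two days, treating each culture as one replicate. If one day is clearly better relative to the scatter, I will recommend it. Otherwise, the earlier harvest saves us time.

My summary will say "no added magnesium," because membranes carry some of their own. The best conditions are not consistent across laboratories, and a new type of preparation would call for a pH check and a magnesium series from zero. Today's comparison can go ahead.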